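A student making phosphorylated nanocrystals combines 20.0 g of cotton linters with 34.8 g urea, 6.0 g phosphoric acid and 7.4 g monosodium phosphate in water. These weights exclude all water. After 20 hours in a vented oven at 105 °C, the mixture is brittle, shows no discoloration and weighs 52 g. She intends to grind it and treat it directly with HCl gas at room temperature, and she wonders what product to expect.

Question 1. What is likely to happen if she proceeds today?

The solid will probably turn black almost on contact with the gas, and no washing will reverse this. Clean cellulose tolerates the treatment, but incompletely cured material does not, apparently because it holds urea or its decomposition products. Being brittle and white does not make it ready.

Question 2. How could her weighings have warned her?

She began with 68.2 g of dry solids, so her mass ratio is 52/68.2, or 0.76. A finished cure should approach 1 − 34.8/68.2, or 0.49, plus a little for retained ammonia. She has lost only about half of what must leave.

Question 3. What should she do before hydrolysis?

She should resume heating and weigh periodically. Mass falls linearly while urea decomposes, then more slowly as labile products break down. She should stop once it is nearly constant, typically two to three days from the start. No residue threshold is known, so she should blend the solid, let it absorb about 6% moisture and try a little in HCl. Blackening means the remainder needs more curing.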